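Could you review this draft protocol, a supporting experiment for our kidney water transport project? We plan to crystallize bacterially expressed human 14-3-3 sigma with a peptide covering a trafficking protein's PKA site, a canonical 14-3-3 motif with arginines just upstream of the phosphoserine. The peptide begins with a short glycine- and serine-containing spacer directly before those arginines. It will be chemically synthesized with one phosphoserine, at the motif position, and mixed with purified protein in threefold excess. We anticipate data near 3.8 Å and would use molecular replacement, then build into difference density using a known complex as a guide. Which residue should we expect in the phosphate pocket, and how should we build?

We can start with what the pocket recognizes. In 14-3-3 sigma, Lys49, Arg56, Arg129 and Tyr130 coordinate a phosphate, and an unmodified serine is a very poor substitute. Our peptide has a canonical motif, so its phosphoserine is the natural occupant.

Could a spacer serine get there instead? That would matter if we were phosphorylating enzymatically or coexpressing with a kinase, because we might modify an unintended site and struggle to distinguish the two registers at 3.8 Å. But synthesis places our only phosphate at the motif position, and we add no kinase. The spacer has no phosphate to offer and will probably be disordered.

Next we should consider whether something else could fill the site. Bacterially expressed protein is unlikely to carry a phosphorylated partner through purification. Sulfate or phosphate from the crystallization solution can occupy an empty pocket, but would give an isolated peak, whereas bound peptide should give density continuing along the groove. At crystallization concentrations, a threefold excess should largely saturate a site with typical micromolar affinity.

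That leaves resolution and model bias. We will see few side chains clearly, so we could not reliably read the sequence from the map. Fortunately, we do not need to. The electron-rich phosphate anchors one chemically known residue, the conserved binding mode gives the chain direction, and the neighbors follow by counting. Using the protein alone for molecular replacement, as usual, keeps the initial difference density free of peptide bias.

We should therefore expect the motif phosphoserine in the pocket, with little risk of a register error, and go ahead as planned. We place its phosphate in the difference peak and extend in both directions along the known complex's backbone, refining with the restraints normal for this resolution. We stop where the density stops, leaving the spacer and any unsupported arginine side chains unmodeled.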